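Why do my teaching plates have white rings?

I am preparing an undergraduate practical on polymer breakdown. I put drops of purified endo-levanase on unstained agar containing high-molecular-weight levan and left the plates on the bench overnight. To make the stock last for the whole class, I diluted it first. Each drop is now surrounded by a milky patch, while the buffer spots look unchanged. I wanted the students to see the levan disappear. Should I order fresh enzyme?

Best answer: Patches like these can arise when enzyme diffuses into the agar and cuts the levan only partway. The likely progression is from unchanged to cloudy to clear, with clearing once the longer fragments are also hydrolysed. Your enzyme may therefore be working well, although waiting for transparency would make it seem dead.

Count the patches as candidate positives and look at their contents. Take plugs from a patch, its edge, faraway agar and a buffer spot. Melt them at 100°C and load 0.5 µL of each on a silica thin-layer plate, with levan, fructose, sucrose, 1-kestose and nystose as standards. Develop twice in chloroform, methanol and water (90:65:15 by volume) in a fume hood. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then heat for 10 minutes at 120°C. An oligosaccharide ladder confined to the patch and its edge supports endo-cleavage.

You could also try about 20 µg of enzyme in 5 µL, which may give a clear centre with a cloudy rim. The clearing dose is not established and other preparations may differ, so rehearse before class.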